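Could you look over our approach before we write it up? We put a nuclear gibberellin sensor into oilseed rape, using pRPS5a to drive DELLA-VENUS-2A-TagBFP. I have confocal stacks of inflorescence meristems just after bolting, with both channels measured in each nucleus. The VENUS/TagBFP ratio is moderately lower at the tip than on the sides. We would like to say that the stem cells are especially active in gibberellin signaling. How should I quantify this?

A direct test of tip against sides could credit gibberellin with a dip that the reporter makes by itself. In Arabidopsis inflorescence meristems, pRPS5a-driven VENUS-2A-TagBFP has a lower central ratio with no degron attached. That evidence does not extend to oilseed rape, so you need to find out what your plants do.

1. Make a nondegradable line with the same promoter, fluorophores, linker and nuclear localization. Everything else depends on this. A hormone-insensitive DELLA is the closest match, but it may be silenced, so build a degron-free version too. Check meristem expression in the generation you will image.

2. Grow and image sensor and control under identical conditions. Calculate R = VENUS/TagBFP per nucleus in one cell layer. Align meristems by primordia and by center, ideally using a CLV3 marker.

3. Divide each control meristem's ratios by its peripheral median. Average matching positions across plants, in bins small enough to resolve the stem cells. Show this baseline, B(x), next to your sensor map.

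4. Calculate R′ = R/B(x) and plot C − R′, with one constant above all ratios, such as 3. Say that this correction is reasoned but unvalidated, and assumes the same multiplicative bias in both lines.

5. Take each plant's center/periphery ratio from uncorrected R. Divide the sensor mean by the control mean, and bootstrap plants from both lines for a confidence interval. Make your claim only if the quotient is convincingly below one.

6. Confirm that gibberellin lowers the sensor ratio and leaves the control unchanged. Look for independent support, perhaps from a FRET sensor, bearing in mind that it measures concentration while degradation also depends on receptors. Your dip could contain both real signaling and artifact.

If you must submit before the control is ready, describe the lower central ratio and leave its meaning open.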